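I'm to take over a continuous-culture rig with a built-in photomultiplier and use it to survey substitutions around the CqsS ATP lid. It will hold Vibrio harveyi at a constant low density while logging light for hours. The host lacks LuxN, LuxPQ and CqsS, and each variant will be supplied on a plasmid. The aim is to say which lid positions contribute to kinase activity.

Hours of readings will give me a very precise measure of repression, but full repression doesn't establish a healthy kinase. The lid variant K371A is weakened and still represses light. H324A and S374A autophosphorylate far less than wild type and repress completely from a plasmid in this host. Those defects are reproducible on gels, though I have no rates to put on them. Probably the surviving activity is all the pathway needs, although the cell's ATP or membrane could be making up the loss. Either way, longer logging won't measure the enzyme, so I need a direct assay alongside the rig.

First, I'll run wild type, H324A and inactive N320A. N320A should be bright, and the real question is whether H324A differs from wild type.

If it doesn't, I'll compare all three at native and reduced receptor expression. That is a sensible first attempt with no guarantee of success. If some setting separates H324A, I'll run the survey there.

Next, I'll check expression for any variant that stays bright, since having no receptor would produce the same trace as having a dead one.

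The step I can't skip is testing the dark variants. I'll purify each, incubate it with [γ-32P]ATP, and compare its gel band with the same amount of wild type, repeating with a fresh preparation. That means booking time for membrane-protein purification and radioactive work now.

If no expression level separated my weak control, I'll do the labeling at both low and millimolar ATP. A defect that vanishes at high ATP points to the assay conditions. One that remains could still reflect either masking by the reporter or rescue by the native membrane, and the gel won't tell me the activity inside cells.

I'll record dark variants with weak bands as impaired in vitro, and I'll call a lid position unimportant only when the trace and the band both look normal.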